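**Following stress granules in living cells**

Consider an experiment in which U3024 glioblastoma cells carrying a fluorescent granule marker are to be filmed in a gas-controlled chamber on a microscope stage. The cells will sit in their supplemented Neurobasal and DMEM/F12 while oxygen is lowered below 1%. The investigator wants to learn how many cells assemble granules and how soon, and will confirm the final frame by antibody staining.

Keeping cells in growth medium is normally good imaging practice, but here it can yield a film in which nothing happens. In pyruvate-free DMEM below 1% oxygen, about two thirds of U3024 cells form granules within one hour, and U251 cells respond strongly within two. Neurobasal-based medium may block assembly. Its pyruvate is the probable cause, although the antioxidants and growth factors in the complete medium could also be responsible.

Growth medium should be retained if it gives a clear response or is itself the subject of study. Otherwise, a film with few granules calls for the following repeat. The timings come from nitrogen-flushed chambers, so on a microscope stage they are starting values to be used with an oxygen check.

1. About one hour before hypoxia, replace the medium completely with serum-free, high-glucose DMEM containing glutamine and no sodium pyruvate. This is the central change, and it works whichever ingredient matters.
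2. Prepare normoxic dishes in the same way, and image them on the same schedule, so that effects of the medium or illumination are not credited to hypoxia.
3. Remove half the medium to reduce the store of dissolved oxygen.
4. Flush with nitrogen for ten minutes. Confirm with a sensor that the chamber falls below 1% oxygen and stays there, because stage enclosures can leak.
5. Record for a total exposure of one hour without lifting the lid.
6. Fix immediately after the last frame. In U251 cells, granules dissolve entirely within 15–30 minutes of reoxygenation, so a dish left in air while files are saved may no longer match its film.
7. Stain for TIAR and G3BP2, and calculate the percentage of cells with cytoplasmic foci containing both proteins.

Report onset times together with the medium used, and judge the cells' ability to assemble granules from the run in pyruvate-free DMEM.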